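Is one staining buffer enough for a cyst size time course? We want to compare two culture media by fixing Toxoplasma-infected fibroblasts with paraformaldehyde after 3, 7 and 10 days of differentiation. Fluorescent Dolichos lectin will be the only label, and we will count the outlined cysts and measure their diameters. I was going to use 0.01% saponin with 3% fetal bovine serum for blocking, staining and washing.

One buffer is enough, and yours is a good choice. Continuous detergent becomes a concern when people use antibodies to locate membrane proteins such as GRA5. In older cysts it can remove that protein's peripheral signal, giving the impression that it has moved.

Your only label is the lectin, and your counts and diameters depend on seeing the wall. Continuous saponin reveals the wall at all three of your ages, so the GRA5 artifact has no bearing on your measurements. Switching to a brief saponin pulse would actually hurt, because it leaves three-day walls unstained and would make you undercount the earliest cysts.

Fix for 10 minutes in 4% paraformaldehyde and quench with 0.1 M glycine. Incubate in your saponin and serum buffer for 30 minutes at room temperature, then use it for the lectin and washes. Choose fields without knowing which medium was used, and measure each cyst at its widest plane. If you later add a day 1 sample, use 0.2% Triton for that age. For the series you describe, go ahead as planned.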